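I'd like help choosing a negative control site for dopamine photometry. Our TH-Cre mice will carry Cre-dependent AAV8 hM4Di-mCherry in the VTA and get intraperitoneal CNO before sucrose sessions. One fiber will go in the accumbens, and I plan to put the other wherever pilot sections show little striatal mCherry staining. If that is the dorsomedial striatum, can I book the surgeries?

Hold off, because CNO acting at cell bodies could lower release there too. The fusion can label less striatum than unfused mCherry, even when the midbrains look alike. Map several mice per construct with matched vectors, injections, timing and histology. Check that the labeled VTA and nigral populations match, and if they don't, co-express a distinguishable cell filler with the receptor. Treat any wider reporter territory from matching cells as potentially affected, and pick a candidate outside it. Then record release there in intact mice with and without CNO. Keep the site if release holds steady, and move it if release falls.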